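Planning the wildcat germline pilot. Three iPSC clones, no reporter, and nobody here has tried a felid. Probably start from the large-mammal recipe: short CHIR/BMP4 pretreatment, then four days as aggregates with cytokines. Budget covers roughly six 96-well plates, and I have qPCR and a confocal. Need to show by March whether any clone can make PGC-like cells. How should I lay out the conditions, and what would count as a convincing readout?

I would screen all three clones across BMP4 doses first, saving half the plates for confirmation. After BMP4 pretreatment, the standard 200 ng/ml can overshoot, so a single dose could make a competent clone look negative. The pretreatment may supply all the added BMP4 a clone needs, so treat zero as a candidate working dose. Whether that holds in felids is unknown, so choose the dose for each clone separately.

Start with 3 µM CHIR and 10 ng/ml BMP4, then aggregate about 4,000 cells per low-attachment U-bottom well in GMEM with 15% KSR, 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml human LIF and 10 µM Y-27632. These are borrowed starting values. Fill the outer wells with PBS.

- Give plates 1 to 3 one clone each. Cross 12 and 24 hours of pretreatment with 0, 10, 50 and 200 ng/ml BMP4, using six wells each. Use the remaining twelve for a negative control with no BMP4 at either stage and 500 nM LDN193189, since the zero-dose wells may still induce.
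- Use plate 4 to refine the best condition. If induction is weak, try Advanced RPMI 1640 with 10% KSR as the base, adding 2.5 µM IWR1 and 10 µM forskolin. If nothing worked, also try CHIR with 50 ng/ml activin A as the pretreatment, keeping BMP4 in those aggregates, and sample days 2 and 6 too.
- Keep plates 5 and 6 for independent repeats of the winner with controls.

On day 4, stain three aggregates per condition and pool three for low-input qPCR. A convincing result would meet these criteria:

- SOX17, TFAP2C and OCT4 or NANOG occupy the same nuclei in single confocal planes, ideally with SOX2 lost.
- NANOS3 and PRDM1 rise over both iPSCs and the inhibited control. DDX4 and DAZL need not be on yet.
- The result repeats in three inductions. Even a few percent answers your question.

Include FOXA2 to flag endoderm, and GATA3 and HAND1 to flag amnion-like cells. If those last two dominate, reduce BMP4.

Antibody cross-reactivity is your biggest avoidable risk, so validate now on your iPSCs and early fetal cat gonads from a spay clinic, and design primers against the domestic cat genome. Also check that the reprogramming transgenes are off, because persistent expression can block differentiation and fake OCT4 positivity.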